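A measurement that responds to two things will credit both to the one you meant to measure.

Brain scans for dopamine transporters are often resized to a template and scored from a fixed number of the brightest voxels in a structure called the striatum. Resizing leaves small-headed people with oversized striata, so only the brightest core is sampled. Their binding reads high, which can conceal disease. Head size has entered a score meant for chemistry.

Exercise.

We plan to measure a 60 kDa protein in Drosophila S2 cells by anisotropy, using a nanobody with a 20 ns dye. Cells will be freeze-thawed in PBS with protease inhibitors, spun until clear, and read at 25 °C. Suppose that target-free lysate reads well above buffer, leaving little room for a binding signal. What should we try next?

Solution. Anisotropy stands in for binding, but responds to anything that slows the probe's rotation. Corresponding to head size is the lysate's load of DNA and RNA, which may raise viscosity or bind the dye. Free probe would then look partly bound, and we might abandon a good assay or buy filters needlessly. Scans can be corrected by calculation, but here subtraction cannot recover the lost range.

Dissolved nucleic acids stay in a clear freeze-thaw supernatant, so test them first. Digestion lowers background in human cell lysate, but in insect cells the benefit needs checking. Include 5 mM MgCl2, omit EDTA, and incubate portions with and without a Benzonase-type nuclease, starting with 90 minutes at 37 °C. Spin and compare both with buffer. If the digested portion falls, increase dose or time until it levels off. Only then investigate the optics or set a detection limit.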